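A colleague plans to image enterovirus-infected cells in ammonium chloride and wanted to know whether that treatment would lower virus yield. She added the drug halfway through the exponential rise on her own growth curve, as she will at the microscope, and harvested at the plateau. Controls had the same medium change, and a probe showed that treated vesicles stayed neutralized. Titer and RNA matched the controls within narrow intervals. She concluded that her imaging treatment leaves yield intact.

Her conclusion holds. Normal yields can mislead when an inhibitor has been present since infection began and the result is taken to cover later stages, because first exposure during rapid growth can be far more damaging. Her cells, however, first met the drug midway through the rise. They had no earlier exposure that could mask an effect, and she tested exactly the schedule she intends to use. The ordinary comparison with matched controls therefore answers her question. She should report the ratios, intervals and dosing time, and proceed with imaging.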